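Chemistry carries on after you cap the tube. Semen taken from sole loses motility within minutes, probably because the urine that accompanies it sets the sperm off too early. It keeps better when drawn straight into a protective solution.

Or take a pure protein that exists singly and in pairs. Separate the forms, refrigerate them, and each can slowly regenerate the other, until your sample no longer crystallises. These different processes both leave you with less of what you collected.

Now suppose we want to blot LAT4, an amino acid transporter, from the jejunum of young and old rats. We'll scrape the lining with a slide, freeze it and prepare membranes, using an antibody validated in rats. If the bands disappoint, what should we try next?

Notice that we're stirring a fragile target into reactive surroundings, where it can be used up before we measure it. LAT4 is our sperm, and digestive juice is probably our urine. We'd underestimate the intact transporter and could miss an age difference. And unlike pairing, cleavage won't reverse.

In mice, scraping can degrade LAT4 beyond use, while slower villus isolation preserves it well enough to show phosphorylation changes. For rats that's a suspicion, so test it on adjacent segments. Scrape one. Wipe the other clean, wash it three times in calcium- and magnesium-free PBS, rotate it for 30 minutes with 2 mM EDTA, and shake the villi into fresh PBS. Keep both ice-cold, with inhibitors. If the villi give more full-length protein and fewer fragments, switch.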